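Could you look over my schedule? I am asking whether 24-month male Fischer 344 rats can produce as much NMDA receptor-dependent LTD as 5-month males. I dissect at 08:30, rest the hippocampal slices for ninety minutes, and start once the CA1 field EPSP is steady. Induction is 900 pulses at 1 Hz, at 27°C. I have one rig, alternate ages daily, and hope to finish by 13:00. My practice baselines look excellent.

Move your trains to 13:30–15:30, five to seven hours after dissection. LTD takes hours to become fully expressible, even with steady baselines, and old tissue takes longer. Your identical morning schedules could therefore produce an age deficit that would largely vanish by afternoon.

1. Hold slices at 28–30°C in carbogenated ACSF with 2.5 mM calcium and 1.5 mM magnesium. Equal concentrations delay and weaken LTD.
2. Run a pilot spanning early times to beyond seven hours. Plot LTD against elapsed time for each age, and confirm that both curves have flattened in your window, since these timings rest on one laboratory's work.
3. Budget two slices daily, balancing start times across ages. Allow at least ten minutes for settling and ten for baseline.
4. Compute 100 × (1 − slope 30–40 minutes after the train / baseline slope), nesting slices within rats.
5. Verify that 80 µM D-APV blocks the depression.

Nobody knows which window best represents the living brain, so broader claims about aging need separate 3–5 hour results too.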